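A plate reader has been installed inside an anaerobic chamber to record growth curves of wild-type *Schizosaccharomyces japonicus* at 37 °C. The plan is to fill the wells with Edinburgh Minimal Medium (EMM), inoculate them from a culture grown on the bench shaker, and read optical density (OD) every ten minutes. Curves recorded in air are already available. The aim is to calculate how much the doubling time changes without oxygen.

Cells growing at a constant specific rate μ obey dN/dt = μN. If OD is proportional to cell number, ln(OD) rises with slope μ, and doubling time is ln(2)/μ. Allowing for a delay, the time to a target within exponential phase is lag + ln(target OD/starting OD)/μ.

However, cells arrive carrying sterols and unsaturated fatty acids made in air. After n divisions, each retains roughly 1/2ⁿ of that stock. An early slope therefore partly reflects inherited lipids, so μ must come from a later passage.

The slope also depends on the medium. *S. japonicus* substitutes hopanoids for sterols and can approach its aerobic rate in EMM at 37 °C without added sterols. Yet laboratories disagree about anaerobic growth in EMM, for unknown reasons, so you must establish it in your own plates. These considerations give the procedure.

1. Grow aerobic overnights at 30 °C in EMM and in yeast extract with supplements (YES).
2. Passage each inside the chamber in the same medium, purged of oxygen, until exponential growth ends.
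3. Inoculate pilot wells from these precultures at 37 °C, with a matching plate in air. Include anaerobic *S. pombe*, whose sustained growth would suggest oxygen contamination.
4. Measure lag, slope and plateau. Check precise comparisons with cell counts, because anoxia changes cell dimensions.
5. Keep EMM if growth is sustained. If only anaerobic EMM fails, use YES or the tested defined alternative. This is yeast nitrogen base without amino acids, plus 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine, even for prototrophs.

Finally, divide the aerobic slope by the anaerobic slope in the same medium to obtain the fold change in doubling time.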